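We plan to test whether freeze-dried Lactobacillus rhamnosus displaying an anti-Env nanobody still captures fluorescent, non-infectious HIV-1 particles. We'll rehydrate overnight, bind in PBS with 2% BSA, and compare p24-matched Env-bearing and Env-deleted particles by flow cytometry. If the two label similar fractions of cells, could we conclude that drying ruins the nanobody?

Unequal doses are the usual worry, but your p24 matching covers that. My concern is that your only zero is a complete particle missing one component. A control that produces the measured response itself makes real effects look small. In fly neurons, an inactivated synaptic blocker can slightly shift branching, possibly through residual activity, masking part of the active blocker's effect. Sticky control particles would likewise make a surviving nanobody look ruined, so no, you couldn't.

Env-deleted particles can actually adhere to these bacteria more than Env-bearing ones do, probably through producer-cell glycoproteins binding bacterial lectins. Add 50 mM methyl-α-D-mannopyranoside to every binding tube. On fresh cells, this cuts that background roughly fivefold and preserves capture. Check your dried cells with and without it, and measure capture as display minus identically dried empty-vector cells, both given Env-bearing particles.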